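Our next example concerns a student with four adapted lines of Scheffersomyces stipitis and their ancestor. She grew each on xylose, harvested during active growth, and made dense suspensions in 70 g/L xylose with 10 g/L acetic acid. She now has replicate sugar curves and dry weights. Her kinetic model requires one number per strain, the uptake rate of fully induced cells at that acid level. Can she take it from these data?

She should use the data she has, dividing the fall in xylose concentration by elapsed time and mean biomass concentration over a shared interval before sugar runs out. If she were choosing a strain for a mash in which glucose disappears first, she would need glucose-grown inocula too, since adaptation can improve the changeover between sugars and thereby reorder the strains. But look at what her model requires. Fully induced capacity excludes that changeover by definition, and growth on xylose has put her cells in exactly the right state.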